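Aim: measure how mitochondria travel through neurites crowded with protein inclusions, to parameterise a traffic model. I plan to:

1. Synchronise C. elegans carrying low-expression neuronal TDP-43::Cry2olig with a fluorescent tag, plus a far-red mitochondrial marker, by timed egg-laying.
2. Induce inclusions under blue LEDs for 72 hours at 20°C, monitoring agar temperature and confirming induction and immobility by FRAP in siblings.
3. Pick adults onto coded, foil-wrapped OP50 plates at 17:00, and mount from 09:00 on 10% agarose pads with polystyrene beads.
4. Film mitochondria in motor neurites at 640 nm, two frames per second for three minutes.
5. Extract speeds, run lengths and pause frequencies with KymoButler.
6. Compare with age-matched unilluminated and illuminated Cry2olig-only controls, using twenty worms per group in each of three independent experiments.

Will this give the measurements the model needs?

We can trace one inclusion from induction to filming. For 72 hours, blue light keeps Cry2olig activated and holds the attached TDP-43 at high local concentration. Heating and light damage could affect transport, but temperature monitoring and the illuminated Cry2olig-only animals address those reasonably well. Low expression and the unilluminated group likewise limit concern about the fusion itself.

At 17:00, the worm goes under foil, and the force driving assembly stops. Cry2olig clusters typically disperse over roughly tens of minutes in darkness, whereas our worm waits at least sixteen hours. Throughout that night, its chaperones, proteasomes and autophagy machinery keep working. Inclusions may dissolve, shrink or be removed from the neurite.

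Might TDP-43 hold them together anyway? It could, because prolonged induction can produce aggregates that no longer need light, and the immobility seen by FRAP points that way. However, FRAP shows little exchange over minutes in siblings at induction. It does not establish that neurites remain crowded the following morning. Large inclusions in cell bodies could persist while the smaller obstacles we care about disappear.

On the pad, beads avoid anaesthetic effects on transport, and compression is shared with controls. Two frames per second should resolve mitochondria moving at roughly a micrometre per second or less. But 640 nm light neither reactivates Cry2olig nor shows us the separately tagged inclusions. We could therefore obtain excellent tracks from cleared neurites and feed them into the model as crowded ones. Even a difference from controls might reflect lingering injury rather than obstruction.

I am fairly sure the overnight darkness poses a serious risk, although how much clears is uncertain, so I would make two changes. First, keep the illuminated groups under blue light until just before mounting, staggering induction to preserve the 72 hours. Second, image the inclusion tag in each filmed neurite immediately after its movie, so that we can relate the tracks to obstacles actually present.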